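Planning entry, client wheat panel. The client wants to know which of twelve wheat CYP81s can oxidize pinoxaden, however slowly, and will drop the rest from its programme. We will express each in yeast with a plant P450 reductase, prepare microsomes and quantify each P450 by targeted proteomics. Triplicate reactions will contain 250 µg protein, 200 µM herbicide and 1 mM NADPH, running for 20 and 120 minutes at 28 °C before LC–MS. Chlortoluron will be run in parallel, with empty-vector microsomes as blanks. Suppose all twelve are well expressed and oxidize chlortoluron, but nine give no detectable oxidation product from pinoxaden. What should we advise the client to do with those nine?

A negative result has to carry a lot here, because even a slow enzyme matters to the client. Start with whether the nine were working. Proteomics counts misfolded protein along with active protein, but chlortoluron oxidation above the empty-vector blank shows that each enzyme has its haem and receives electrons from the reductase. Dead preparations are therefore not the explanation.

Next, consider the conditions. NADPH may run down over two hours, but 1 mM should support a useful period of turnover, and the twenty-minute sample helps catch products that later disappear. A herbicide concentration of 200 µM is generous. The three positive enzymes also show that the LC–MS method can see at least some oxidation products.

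Inside each tube, though, a fixed stock of enzyme gradually loses activity while using up a single dose of NADPH, and product stops accumulating at two hours at the latest. Would a very slow enzyme have made enough to see by then? Nothing in the plan says so. Its speed on chlortoluron does not give its speed on pinoxaden, and the three positives could be much faster. In a living culture, enzyme and cofactor are renewed, so product can collect for a whole day, provided the herbicide enters the cells.

Principle takes us only that far. That some wheat CYP81s give small amounts of oxidized pinoxaden in intact yeast, after giving none in microsomes, is something that had to be found by trying it. Longer exposure is a possible but unproven explanation, and only feeding these particular strains will tell whether any behaves that way.

Advise the client to keep the nine for now, as there is a real risk of discarding weakly active enzymes. Give pinoxaden to the intact expressing cultures for about 24 hours, beside an empty-vector control, and decide after searching the medium for oxidized products by LC–MS.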